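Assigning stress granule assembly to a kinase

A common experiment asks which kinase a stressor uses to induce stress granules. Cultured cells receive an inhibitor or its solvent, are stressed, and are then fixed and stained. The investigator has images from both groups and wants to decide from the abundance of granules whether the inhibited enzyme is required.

That decision also requires knowing where nuclear RNA-binding proteins are. Arsenite signals mainly through HRI, yet the PKR inhibitor C16, present at 5 μM for an hour beforehand and during stress, can nearly eliminate granules without reducing eIF2α phosphorylation. Like actinomycin D, it sends HuR and TIA-1 into the cytoplasm, where such proteins may keep released mRNA soluble. A pathway diagram therefore cannot predict an inhibitor's effect.

Stain HuR after vehicle and inhibitor, each with and without stress. In every cell, divide mean nuclear intensity by mean cytoplasmic intensity. Values below vehicle indicate relocation. Score granules with endogenous YB-1, multiplying their total area by their mean intensity above the surrounding cytoplasm. Plot this signal against the HuR ratio across doses and pretreatment times, and blot for phosphorylated eIF2α.

If granules disappear as HuR moves, withhold the kinase assignment. Find conditions that inhibit the enzyme while leaving HuR in place, or deplete it genetically. The evidence for this effect is correlative and comes from one rat kidney line, so measure it in your own cells.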